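An enzymologist would naturally assume that a pure enzyme is uninhibited until inhibitor is added. Yet human UDP-glucose dehydrogenase made in E. coli holds on to a bacterial mimic of its natural inhibitor, even through dialysis. More generally, a sample that comes with its own version of a treatment makes that treatment's effect look smaller.

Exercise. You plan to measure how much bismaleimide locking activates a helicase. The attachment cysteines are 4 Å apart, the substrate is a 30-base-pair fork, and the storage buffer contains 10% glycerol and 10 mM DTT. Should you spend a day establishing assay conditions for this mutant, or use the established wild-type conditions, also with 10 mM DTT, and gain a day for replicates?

Solution. The dehydrogenase brings its own inhibitor, and this helicase may bring its own crosslink, a disulfide. Replicates would only make an underestimate more precise. The remedies differ, however, because a stripped metabolite is gone, whereas an opened disulfide can close again.

Spend the day on conditions. Expect locked behaviour without crosslinker, since evidence from one helicase suggests that the bond holds until DTT exceeds about 50 mM. Assay untreated mutant, wild type and the DTT-resistant crosslinked mutant across 0–150 mM fresh DTT. Find the least that brings the untreated-to-crosslinked activity ratio to its floor, and keep both samples at that concentration to the end of the assay.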